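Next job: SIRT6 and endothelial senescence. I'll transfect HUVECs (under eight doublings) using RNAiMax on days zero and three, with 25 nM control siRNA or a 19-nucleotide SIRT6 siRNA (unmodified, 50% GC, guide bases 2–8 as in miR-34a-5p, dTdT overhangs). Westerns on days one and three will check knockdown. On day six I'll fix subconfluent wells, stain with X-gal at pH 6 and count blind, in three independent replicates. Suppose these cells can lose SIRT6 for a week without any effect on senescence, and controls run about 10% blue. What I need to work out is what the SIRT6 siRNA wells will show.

If losing SIRT6 does nothing over this period, my first expectation would be about 10% blue in both groups. But that assumes the siRNA only silences SIRT6, and its guide shares bases 2–8 with miR-34a-5p. That is the seed, which largely determines a microRNA's targets. Once loaded into Argonaute, this guide should repress many of the same transcripts, including SIRT1, CDK4, CDK6 and E2F3. Raising miR-34a activity is a well-established way to arrest endothelial cells and push them into senescence.

Would the effect be large enough here? The duplex is unmodified, so nothing dampens seed pairing, and this GC-rich seed pairs strongly. A 25 nM dose is ample for microRNA-like repression, and the second transfection sustains it through six days, long enough for the stain to develop. The rest of the guide differs from miR-34a, so the mimicry may be partial, but I'd still expect it to show. The control siRNA matches the transfection stress without sharing the seed, and the Westerns would confirm knockdown while revealing nothing about this.

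I therefore expect the SIRT6 siRNA wells to be clearly bluer than controls, perhaps 20–40% as a rough estimate, with fewer, larger and flatter cells. That would be an off-target effect easily misread as SIRT6 protecting against senescence. I'd switch to at least two SIRT6 siRNAs with unrelated seeds, which should stay near 10%. If I kept this one, I'd add a control with bases 9–11 swapped to their complements, preserving the seed but sparing SIRT6, which should still raise the blue fraction.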